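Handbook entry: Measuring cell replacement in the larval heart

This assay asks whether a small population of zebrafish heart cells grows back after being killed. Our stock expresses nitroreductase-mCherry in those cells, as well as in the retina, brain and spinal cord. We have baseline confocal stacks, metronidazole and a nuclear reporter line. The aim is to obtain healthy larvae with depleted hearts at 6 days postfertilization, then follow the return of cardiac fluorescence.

The usual approach is a metronidazole bath, but this also kills labeled nervous tissue, so slow cardiac recovery might simply reflect a neurologically injured larva. Inject the drug into the caudal vein instead. That route can deplete heart cells without detectably depleting retinal cells carrying the same transgene.

1. Cross in the nuclear reporter, because returning fluorescence could mean either more cells or brighter survivors.
2. Pilot several doses, given once or daily during days 3 to 5. Do not abandon the pilot because concentration × injected volume / body volume falls far below bath strength. The vein drains to the heart, which meets the bolus before it disperses. Likewise, the drug's ability to enter nervous tissue does not mean that a lethal amount arrives there.
3. Choose the lowest exposure that depletes the heart, and inject siblings with matched vehicle to control for puncture and fluid load.
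4. Image heart and retina on day 6. Subtract background and calculate each organ's loss as 1 − treated mean / vehicle mean. Lower the dose if both decline, since selectivity has been lost.
5. Begin with about eight larvae per group for cardiac depletion. Showing sparing takes more, so estimate the number as 16 × (standard deviation / smallest important difference)². Require the retinal confidence interval to exclude unacceptable loss.
6. Examine brain, spinal cord and gut, because damage there could affect recovery even when the retina looks intact.
7. Remove the same cardiac cells by laser in a separate group with its own control. Similar recovery argues against an influence of the drug.

Support for this route comes from one driver in young larvae, and the proposed first-pass exposure has not been measured. Validate it in our stock before following regrowth, and do not assume it extends to older fish, other organs or more sensitive nitroreductases.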